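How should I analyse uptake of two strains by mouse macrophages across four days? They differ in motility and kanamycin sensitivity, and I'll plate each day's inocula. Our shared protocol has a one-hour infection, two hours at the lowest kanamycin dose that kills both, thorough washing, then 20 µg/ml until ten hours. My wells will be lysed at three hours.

Day-to-day variation in the inoculum is the usual concern, but you are measuring that directly.

The protocol does leave cells sitting in something intended only for their surroundings. Given hours, such an agent can affect organisms inside, probably by entering with ingested fluid. Low-dose kanamycin can thus make the more sensitive strain seem to survive badly. That problem needs the prolonged incubation, however, and your wells are harvested before it begins. They get only the short kill and washes, which is the normal way to measure uptake.

Go ahead as written. Calculate percentage uptake as 100 × three-hour CFU / inoculum CFU, using each strain's own inoculum for that day. Average the technical wells, treat the four days as your independent replicates, and compare the log-transformed values, paired by day.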